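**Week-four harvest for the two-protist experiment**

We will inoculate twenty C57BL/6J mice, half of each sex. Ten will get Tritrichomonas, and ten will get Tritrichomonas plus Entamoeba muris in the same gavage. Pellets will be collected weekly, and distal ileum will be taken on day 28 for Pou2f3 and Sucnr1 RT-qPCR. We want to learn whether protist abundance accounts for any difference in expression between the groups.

1. Take cecal contents alongside the final pellets and ileum. Co-infection lowers cecal Tritrichomonas and tuft transcripts while sparing fecal copies, so pellets alone give a false impression of equal burden.
2. Suspend about 150 mg in 1.5 mL of stool lysis buffer. To release DNA, bead-beat for 30 seconds, heat at 95°C for five minutes and bead-beat again, then purify.
3. Run 18S qPCR against purified amplicon diluted from 10⁷ copies to one. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since the assay does not count organisms.
4. Do not swap in cecal succinate, which stays high, or ileal qPCR, which often fails in naturally colonized mice.
5. Plot each mouse's transcripts against cecal and fecal copies separately. Expect a clear relationship only with the cecum.
6. Fit expression against cecal burden, group and sex, to compare equally burdened animals.

Our working view is that reduced burden most likely drives the weaker response. A group gap at matching cecal burdens would make us look for an additional mechanism. If both groups share a line, keep burden as the leading explanation.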